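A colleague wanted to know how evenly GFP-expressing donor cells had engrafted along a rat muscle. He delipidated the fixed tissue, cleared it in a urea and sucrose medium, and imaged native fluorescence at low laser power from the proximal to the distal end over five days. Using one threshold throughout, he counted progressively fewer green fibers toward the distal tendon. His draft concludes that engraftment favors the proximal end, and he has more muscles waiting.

The conclusion is premature, because position along the muscle also tracks time in the chamber. Low power limits bleaching, but GFP still dims at room temperature, and weak fibers may have slipped below his threshold. He should reimage the first tile at the original settings. If its count has dropped, the gradient cannot be taken at face value.

For the remaining muscles, the main change is to include 1% EDTP (Quadrol, not EDTA) throughout. A suitable solution is, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water. He should incubate at 25 °C in the dark, with daily changes, until the tissue is transparent, then use that solution for any mounting gel and for the bath. Raising the dose risks changing tissue dimensions.

He can expect a somewhat brighter, steadier signal, although support for five-day protection is largely qualitative. A pilot on adjacent slices with and without EDTP, including a pH-matched control, will show how much signal survives. Scanning the next muscle from the distal end would also test the gradient.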